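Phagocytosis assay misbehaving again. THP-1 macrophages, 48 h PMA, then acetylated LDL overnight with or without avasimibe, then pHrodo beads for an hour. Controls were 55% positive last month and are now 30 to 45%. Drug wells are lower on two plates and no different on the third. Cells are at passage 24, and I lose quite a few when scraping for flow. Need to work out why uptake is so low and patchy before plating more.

My best bet is uneven differentiation of ageing THP-1 cells, compounded by scraping. The controls have dropped too, so I can't judge avasimibe yet. In order, I suspect:

1. The culture or PMA has drifted. I'll thaw an early vial, keep it below a million cells/mL and use fresh PMA at 25 to 50 ng/mL for 48 hours, followed by 24 to 48 hours of rest.
2. Scraping is killing the most adherent, phagocytic cells. I'll try Accutase for 10 to 15 minutes at 37°C and gate on live singlets.
3. Bead delivery or signal varies. I'll disperse the beads thoroughly, fix the ratio per adherent cell and read promptly in pH 7.4 buffer without fixation.
4. The acetylated LDL has aged or changed lot. I'll replace it if only loaded cells have slipped.

One small plate without drug should separate these. I'll compare old and fresh cells, with and without LDL, in triplicate, imaging before harvesting matched wells by scraping or Accutase. Cytochalasin D at 10 µM will set the negative gate. Good images with poor flow results implicate harvesting, recovery only in fresh cells implicates passage, and low uptake everywhere points to beads.

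If lifting stays unreliable, I'll switch to imaging. Once controls hold near 55% twice, I'll retest avasimibe with vehicle on every plate.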